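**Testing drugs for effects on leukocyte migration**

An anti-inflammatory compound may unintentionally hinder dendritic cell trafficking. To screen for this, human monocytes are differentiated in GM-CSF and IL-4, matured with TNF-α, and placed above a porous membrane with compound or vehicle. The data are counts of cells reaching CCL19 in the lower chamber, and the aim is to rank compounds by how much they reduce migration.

These counts arise largely from cells that acquired CCR7 during maturation. Lingering IL-4, even at 1 ng/mL, limits that acquisition, so adding TNF-α to the existing culture weakens the very response being screened. Instead, discard the spent medium, wash two or three times in ample cytokine-free RPMI, and mature for 48 hours in RPMI with 10% serum, using GM-CSF (1000 U/mL) and TNF-α (20 ng/mL) as the only cytokines. Because evidence is sparse, verify the gain in donor-matched vehicle controls matured with and without IL-4.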